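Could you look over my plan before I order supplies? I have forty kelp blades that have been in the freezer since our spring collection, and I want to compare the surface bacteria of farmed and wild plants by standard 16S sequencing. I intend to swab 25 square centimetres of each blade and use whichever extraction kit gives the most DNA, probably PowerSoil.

I would wash the blades, because swabs tear host cells and your primers will amplify their chloroplasts. Shake 1.5–5 g of thawed blade in sterile phosphate-buffered saline with 1% detergent–enzyme cleaner (BFR Peroxyvir) for two hours at 25 °C and 180 rpm. Spin at 300 × g for 15 minutes, discard the debris, and collect the bacteria at 10,000 × g for 10 minutes at 4 °C. PowerSoil's bead beating can add chloroplast DNA, so try QIAamp Fast DNA Stool on triplicates, with blanks. Expect tiny yields, but with kelp, inhibitor removal counts for more.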